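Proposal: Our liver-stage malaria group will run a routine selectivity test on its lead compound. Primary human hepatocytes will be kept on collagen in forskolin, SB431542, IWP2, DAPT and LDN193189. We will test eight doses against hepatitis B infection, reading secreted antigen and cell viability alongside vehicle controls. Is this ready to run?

Review: Toxicity could masquerade as inhibition, but your viability readings cover that. I also paused over the use of a cell-maintenance mixture to support an infection. Well-preserved cells need not be hospitable, so such a choice is risky when their condition is the only evidence for it. Your group's usual organism is an example. For reasons still unresolved, Plasmodium falciparum schizonts do poorly in these five compounds, even though three help separately, and additives for that parasite must be picked individually by their effects on it.

This test, however, uses hepatitis B, and the complete cocktail is known to support that infection in these cells. You are relying on evidence about the actual mixture and the actual infectious agent, with nothing inferred from differentiation or from single ingredients. Keep all five compounds and run the eight doses as written.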